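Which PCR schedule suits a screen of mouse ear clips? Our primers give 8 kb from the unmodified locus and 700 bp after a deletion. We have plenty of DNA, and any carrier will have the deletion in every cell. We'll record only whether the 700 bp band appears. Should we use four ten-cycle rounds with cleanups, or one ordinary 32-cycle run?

Best answer: Unequal products competing through many cycles can prompt alarming forecasts, and compounding guessed rates may exaggerate the winner's lead when the process is periodically refreshed. That matters in sequencing rare proviruses, where four purified rounds retain 0.7–10 kb products, probably through fresh reagents and artifact removal, and can spare a needless fractionation.

Splitting might help your long product too, but you aren't scoring it. A carrier gives the short band whether the 8 kb product thrives or disappears, and a non-carrier has no template for it. Use the single 32-cycle run, with extension timed for 700 bp and your usual positive and no-template controls, and load it straight onto a gel.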